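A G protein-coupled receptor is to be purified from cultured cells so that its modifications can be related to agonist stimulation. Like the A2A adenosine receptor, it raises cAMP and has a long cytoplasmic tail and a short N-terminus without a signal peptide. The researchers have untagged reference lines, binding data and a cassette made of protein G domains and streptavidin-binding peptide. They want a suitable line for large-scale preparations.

1. Test agonist potency with the cassette at each end before choosing a construct. Why does this come first?

The length of a terminus does not predict its tolerance. On human A2A, this cassette makes agonist about twentyfold less potent when placed on the long tail, whereas the short N-terminus carries it with normal signalling. Antagonist affinity is normal either way, so binding cannot decide between them.

2. How is the test carried out?

Isolate about three stable clones per construct and measure Bmax by antagonist saturation. Compare them with untagged lines of similar expression, because spare receptors can compensate for poor coupling. Fit full cAMP concentration-response curves, as a saturating dose can conceal a shift. Accept a construct whose maximum is comparable and whose EC50, divided by the untagged EC50, is near one within the spread among clones.

3. How far does the A2A preference extend?

It is established only for the human receptor in HEK293 cells, which is why both ends need testing here. Other tail tags may be harmless, and cleaved or ligand-binding N-termini require another design.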